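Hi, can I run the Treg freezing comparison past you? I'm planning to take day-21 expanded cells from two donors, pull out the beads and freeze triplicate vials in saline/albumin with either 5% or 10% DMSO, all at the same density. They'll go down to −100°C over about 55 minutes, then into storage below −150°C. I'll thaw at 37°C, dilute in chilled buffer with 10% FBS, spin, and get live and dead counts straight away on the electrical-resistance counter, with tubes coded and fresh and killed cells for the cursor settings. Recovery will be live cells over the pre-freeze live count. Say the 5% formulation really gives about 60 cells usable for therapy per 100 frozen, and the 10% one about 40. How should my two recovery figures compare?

I'm starting with what the counter senses: an intact membrane insulates, so the cell registers at full size, whereas a ruptured cell looks small. Freezing and DMSO exposure also leave cells intact but committed to apoptosis over the following hours, and long-expanded T cells just removed from stimulation are susceptible. Fresh and killed standards won't identify that middle group. Would it be large enough to matter? If 15 doomed cells per 100 passed as live at 5%, and 30 at 10%, I'd read 75 and 70. Those numbers are illustrative, but delayed losses of that order are plausible.

Then I think about the handling. Chilled buffer slows DMSO exit while water enters, so abrupt dilution swells cells, particularly those from 10%. Some may burst or be lost in the spin, which could widen the gap for reasons specific to my wash. Gradual dilution should keep that secondary. The albumin and FBS are mainly protective and are shared between arms, as is bead removal, so I see little differential bias there.

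I'd expect both recoveries to read above the true 60 and 40, with 5% probably still ahead but the gap likely compressed, possibly enough to look like a tie. The immediate count can't tell me how much. I'd keep it, but also culture an aliquot with IL-2 for about 18–24 hours and take absolute counts of annexin V-negative, dye-excluding cells, relative to the number frozen. I'd confirm FOXP3 and suppressive function before calling those cells usable.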